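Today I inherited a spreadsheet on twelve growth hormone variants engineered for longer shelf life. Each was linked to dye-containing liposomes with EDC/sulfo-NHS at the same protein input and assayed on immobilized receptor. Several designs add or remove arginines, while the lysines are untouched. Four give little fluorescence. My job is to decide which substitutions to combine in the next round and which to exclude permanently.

The routine move would be to divide each signal by the parent's and ban the substitutions in the dim designs, but that assumes they all coupled alike. Untouched lysines don't guarantee it. Other changes, perhaps especially arginines, probably affect both coupling yield and which face stays exposed. I could be banning useful substitutions from proteins that bind perfectly well.

What I need most is for every protein to hang from the same point.

1. I'll reclone the parent and all twelve with one Avi-tag at a terminus away from the receptor-binding surfaces.
2. I'll incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours, then thoroughly remove leftover biotin.
3. I'll boil and cool gel samples, add a threefold excess of neutravidin and look for a nearly complete SDS-PAGE shift.
4. I'll couple neutravidin to a single lot of liposomes, purify it and preincubate an aliquot with each protein.
5. I'll titrate from around 1–4 nM protein at 1 µM total lipid. Too much can reduce the signal, so I'll compare at one molar loading that doesn't exceed the peak.
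6. I'll run every design on blocker alone, in case its stickiness has changed.

Meanwhile, I can examine the old conjugates by comparing size and zeta potential with uncoupled liposomes, measuring bound protein and trying polyclonal antibody capture. Poor capture would suggest low loading. Good capture without receptor binding could mean either misorientation or real loss.

If retagging is impossible, I'll try two to five equivalents of NHS-biotin, avoiding a large excess. That is still random and tends to give weak signals, so differences would need SPR or BLI on uncoupled protein.

Evidence for this artifact is narrow, and my four could truly be impaired. Even oriented liposomes will only report avidity. For now I'll record that those conjugates did not bind detectably and exclude nothing.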